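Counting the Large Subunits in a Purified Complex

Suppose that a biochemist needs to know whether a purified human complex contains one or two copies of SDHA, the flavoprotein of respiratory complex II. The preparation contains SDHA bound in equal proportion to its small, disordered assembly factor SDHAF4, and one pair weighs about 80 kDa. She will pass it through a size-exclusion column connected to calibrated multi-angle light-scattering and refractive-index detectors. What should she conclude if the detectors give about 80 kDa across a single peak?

She should divide the measured mass by the mass of one pair. A value near 80 kDa means one copy of SDHA, whereas two pairs would give about 160 kDa.

Such arithmetic becomes unsafe when mass is inferred from mobility. Purified human SDHA–SDHAF4 migrates near 150 kDa on 10% native gels, where it could be mistaken for two pairs. Its position varies among laboratories, and gel users must therefore establish it for themselves with complexes of verified composition.

In the present experiment, the mass comes from light scattering. The scattered intensity is proportional to molar mass multiplied by concentration, and the refractive-index detector supplies the concentration. The column serves only to separate the species. A complex that emerges unusually early or late still yields its own mass, because its elution position is never compared with those of size markers.

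The routine calculation therefore applies. She sets the baselines, selects the peak, applies the usual protein refractive-index increment of 0.185 mL/g, and reports an 80 kDa result as a complex with one SDHA.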